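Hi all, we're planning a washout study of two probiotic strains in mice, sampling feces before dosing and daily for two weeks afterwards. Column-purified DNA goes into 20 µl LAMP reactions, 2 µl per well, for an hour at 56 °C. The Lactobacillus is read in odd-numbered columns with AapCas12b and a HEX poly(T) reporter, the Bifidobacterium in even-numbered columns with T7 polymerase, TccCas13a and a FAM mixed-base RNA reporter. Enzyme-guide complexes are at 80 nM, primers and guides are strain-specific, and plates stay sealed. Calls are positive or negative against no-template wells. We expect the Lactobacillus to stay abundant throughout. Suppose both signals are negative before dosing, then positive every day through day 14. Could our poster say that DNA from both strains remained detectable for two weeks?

My first concern is whether abundant Lactobacillus could make the Bifidobacterium look persistent. More enzyme and target give faster detection, but also more opportunity for a strongly activated Cas12b to cut an unintended reporter, possibly even RNA. That would matter in a shared reaction. Here Cas12b and the FAM RNA reporter are in different wells, so they never meet, whether at 80 nM or any other concentration. Optical spillover would have to cross both a well boundary and a filter set, which seems unlikely.

Lactobacillus DNA will still be in the Bifidobacterium wells, but it would need to defeat both strain-specific primers and a strain-specific guide. Running LAMP longer catches scarcer targets while allowing more spurious products, and an hour is long enough for some. Those products generally lack the guide's target, though, and the negative baseline samples show that the resident flora does not trigger a call under these conditions.

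Could the extract itself do it? More input brings more template, but also more inhibitors and RNases, which no-template wells would not reveal. Column-purified DNA at a tenth of the reaction volume is ordinary, and the baseline feces control for that background too. Inhibition would produce negatives anyway.

Amplicon carryover could give an unbroken run of positives, but the plates stay sealed, and widespread contamination should also light up the no-template wells. I see no reason to predict it.

That leaves the wording. Such sensitive amplification can give similar signals for traces and large amounts, and it cannot distinguish live cells from dead or reingested material. Those limits would undermine a claim about abundance or colonization, but the proposed sentence claims only detectable DNA, which is what a positive or negative call measures.

So I would say yes, with high confidence. The poster can state that DNA from both strains remained detectable in feces through day 14 after dosing.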